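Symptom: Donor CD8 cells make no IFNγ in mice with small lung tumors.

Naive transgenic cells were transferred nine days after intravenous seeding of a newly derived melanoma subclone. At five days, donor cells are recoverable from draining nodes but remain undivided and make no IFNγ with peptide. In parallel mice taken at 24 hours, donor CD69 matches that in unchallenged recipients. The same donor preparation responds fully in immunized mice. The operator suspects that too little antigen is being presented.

Likely cause: The operator's reading is appropriate. These results suggest antigen ignorance.

Blaming antigen supply is a mistake when donor cells induce CD69 and divide but fail to make IFNγ. That is incomplete differentiation, which small, established melanoma lung nodules can produce without invading nodes or growing progressively. It is easily misread beside a day 1 transfer, whose strong response probably comes from the injection itself.

Here, CD69 stayed at baseline when it should have been high, and the cells never divided. There is no sign of an initial activation that later stalled. The immunized mice show that the cells and assay work, so troubleshoot antigen supply in the normal way.

Action:

1. Confirm tumor take by counting lung nodules or examining sections.

2. Check antigen expression in the cultured subclone and in recovered nodules, alongside the parental line. Give this priority, because subcloning can select cells with weak or absent transgene expression.

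3. Verify that the harvested nodes were the mediastinal nodes, which drain the lung.

4. Coculture the subclone with antigen-specific T cells, with and without added peptide. Use previously activated cells and wash away free peptide first. Recognition only after pulsing points to poor antigen expression or processing. If both fail, check MHC class I.

5. If expression is low, return to a validated stock. If it is intact, test a larger tumor burden, allowing the same time after seeding.

6. Repeat the transfer with unchallenged and immunized controls. Stain CD69 at 24 hours, and assess division and IFNγ in parallel mice at five days, using five hours of peptide restimulation for the cytokine.

Verification: The return of CD69 induction and division shows that presentation has been restored. IFNγ may or may not follow. Laboratories have obtained mixed results on effector differentiation with different tumors and antigens, so measure it in your own line.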